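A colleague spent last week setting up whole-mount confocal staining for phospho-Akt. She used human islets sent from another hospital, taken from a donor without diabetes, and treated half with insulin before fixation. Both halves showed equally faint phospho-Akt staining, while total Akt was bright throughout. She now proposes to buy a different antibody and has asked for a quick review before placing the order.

The antibody may be fine. Shipped human islets often resist insulin and IGF-1, in part because continual mTOR/S6K1 feedback uncouples their receptors from Akt. Before ordering, she should ease that feedback by combining MSDC-0160 with 100 ng/mL IGF-1 for 90 minutes at 37°C, trying 10, 20 and 50 µM sensitizer. This can restore phosphorylation at Thr308 and Ser473. Since success varies by laboratory, she should image vehicle and each agent alone at identical settings and confirm by blot. A rise visible only on the blot would then implicate her staining.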